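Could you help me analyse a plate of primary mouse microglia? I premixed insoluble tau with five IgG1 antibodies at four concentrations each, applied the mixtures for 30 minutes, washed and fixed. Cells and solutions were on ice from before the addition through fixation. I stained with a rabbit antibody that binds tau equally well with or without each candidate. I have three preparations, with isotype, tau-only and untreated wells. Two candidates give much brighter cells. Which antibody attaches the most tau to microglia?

Rank them by increasing signal, with the brightest as your best candidate.

Brightness can mislead when microglia spend hours taking up tau at 37°C. Fcγ receptor engagement then promotes lysosomal clearance, so an effective antibody can dim the cells while an effectorless one lets tau build up. Your cells stayed on ice until they were fixed, which essentially stops both internalisation and lysosomal digestion. Your signal therefore reports bound tau, which is what you want to know. You have also established that the candidates do not interfere with detection.

1. Set one background threshold per preparation from the untreated wells. Use the same imaging settings throughout, and check that the brightest wells are not saturated.

2. Outline intact cells and count only the signal associated with them. Insoluble tau can settle on bare plastic, so inspect some outlines by eye.

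3. For each well, calculate B, the background-subtracted integrated tau intensity divided by the number of intact cells. Average replicate wells within each preparation.

4. At each concentration, calculate fold binding as B(candidate)/B(isotype), using the isotype wells from the same preparation. If the isotype signal is close to zero, use B(candidate) − B(isotype), since the ratio will be unstable.

5. Compare isotype with tau-only wells. They should be similar, and a large gap would suggest a nonspecific effect of IgG or a cross-reacting secondary antibody.

6. Plot binding against concentration, showing all three preparations. Treat the preparations as your independent replicates, and favour candidates that give more signal at matched concentrations.

If your two bright candidates stay ahead across preparations, choose the higher one, or report a tie if their difference is within the variation between preparations. Describe the result as antibody-dependent attachment of tau to the microglial surface.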